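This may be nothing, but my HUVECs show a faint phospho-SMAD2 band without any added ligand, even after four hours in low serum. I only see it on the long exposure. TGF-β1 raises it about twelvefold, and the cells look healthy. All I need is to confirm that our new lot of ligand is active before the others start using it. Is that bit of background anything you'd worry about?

No, I wouldn't worry. A faint phospho-SMAD2 band on a long exposure is normal in HUVECs, which make some TGF-β family ligands of their own, and low serum still supplies a little. A twelvefold rise in healthy cells shows that the new lot is active, so you can release it.

Before handing it over, I'd do three small things:

1. Save an unsaturated exposure with the lot number, dose and treatment time as a reference for the next batch. The exact fold change will vary between blots because the baseline is so faint.
2. Freeze single-use aliquots at minus 80 °C in low-binding tubes, following the supplier's instructions, typically 4 mM HCl with 0.1% BSA. TGF-β1 sticks to plastic without carrier.
3. Tell the others which dose you tested. If someone is midway through a quantitative series, they should finish on the old lot or compare the two at about 0.1, 0.5 and 2 ng/ml, since a saturating dose can hide potency differences.

There's no need to repeat the blot or starve for longer, which would mostly just stress the cells.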